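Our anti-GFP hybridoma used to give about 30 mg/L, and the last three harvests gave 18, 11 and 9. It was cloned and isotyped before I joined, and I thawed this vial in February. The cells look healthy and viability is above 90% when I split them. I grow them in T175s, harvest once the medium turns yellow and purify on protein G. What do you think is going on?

Most likely, non-producing cells are taking over. They grow faster and look perfectly healthy, which fits a steady decline after prolonged culture.

To tell the causes apart, run a mouse IgG ELISA (assuming it's a mouse line) on saved supernatants and column flow-through. Low IgG before purification points to the culture, while plenty in the flow-through points to the column.

1. If it's the culture, thaw the earliest vial available and subclone at 0.5 cells per well in three 96-well plates, with 20% serum or a cloning supplement. Screen single colonies against GFP after 10 to 14 days, reclone the best and freeze at least ten vials. If there are no early vials, subclone your current culture now, while producers remain.
2. The protein G may be worn or fouled. Try fresh resin, and bring the supernatant to about pH 7 before loading, since yellow medium is acidic.
3. A new serum lot or mycoplasma could be lowering output. Test for mycoplasma before banking, and compare lots if yours changed.

You may also gain yield by harvesting a few days after the medium yellows, when viability falls to about 50%. In future, return to a fresh vial every six to eight weeks. If subcloning gives only poor producers, have the antibody genes sequenced and express it recombinantly, so freeze a cell pellet now.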